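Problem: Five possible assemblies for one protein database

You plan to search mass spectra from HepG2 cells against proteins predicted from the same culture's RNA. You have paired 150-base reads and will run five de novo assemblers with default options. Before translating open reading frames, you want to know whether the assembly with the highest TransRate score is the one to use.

Whole proteins require intact transcripts, yet TransRate rates lean assemblies highly despite fragmentation. RSEM-EVAL instead favors completeness despite heavy duplication. In humans and other model organisms, their average rankings are nearly reversed, so your score would largely pick your database.

Outcomes vary between labs and the scores can agree, so run both with identical reads and one length cutoff. If they conflict, count genes nearly spanned by single contigs using rnaQUAST, and gauge redundancy from duplicated BUSCOs (normally single-copy genes). Let those two measurements decide which assembly you translate.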